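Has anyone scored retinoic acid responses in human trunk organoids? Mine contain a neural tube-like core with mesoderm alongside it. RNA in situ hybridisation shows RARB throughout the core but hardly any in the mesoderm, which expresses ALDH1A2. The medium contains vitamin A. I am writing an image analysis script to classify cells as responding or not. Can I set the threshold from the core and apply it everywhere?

A threshold from the core assumes that RARB is equally responsive in mesoderm, which you have not tested. That assumption fails in the late chick tailbud, where RARβ (DR5 response elements) largely misses activity that Crabp2 (DR1/DR2) picks up.

Add CRABP2 and other targets with differing elements as candidates. Expose sibling organoids to vehicle, receptor antagonists or a synthesis inhibitor, then stain and image them identically. Score each compartment separately, using only genes whose signal falls in that compartment when signalling is blocked. Label unstained cells as having no detected response.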